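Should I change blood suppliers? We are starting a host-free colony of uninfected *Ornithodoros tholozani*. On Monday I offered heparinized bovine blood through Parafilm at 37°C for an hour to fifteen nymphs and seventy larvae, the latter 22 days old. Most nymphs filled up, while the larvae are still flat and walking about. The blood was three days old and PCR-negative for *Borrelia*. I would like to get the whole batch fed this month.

**Accepted answer:** Only your larvae stayed flat, while nymphs accepted the same blood. That points to the membrane, which larvae of this species seem too small to attach to. Keep your supplier and let the larvae spend a night in the blood itself.

Yours are a suitable age, since the usual range is 14–32 days. Dispense 100 µL of that blood, while it is within a week of collection, into each of three 1.5 mL conical tubes. Add five larvae apiece and leave them overnight in a water bath set to 35°C. Drowning is a natural worry, but roughly nine in ten should survive.

Afterwards, take off the blood, do three phosphate-buffered saline washes and dry them on tissue. Let each engorged larva moult in its own ventilated tube at 25°C and 80% relative humidity in darkness. Flat survivors can go again in seven days.

The timing has not been optimized, so record your hours, deaths, meals and moults. Expand once nymphs emerge.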